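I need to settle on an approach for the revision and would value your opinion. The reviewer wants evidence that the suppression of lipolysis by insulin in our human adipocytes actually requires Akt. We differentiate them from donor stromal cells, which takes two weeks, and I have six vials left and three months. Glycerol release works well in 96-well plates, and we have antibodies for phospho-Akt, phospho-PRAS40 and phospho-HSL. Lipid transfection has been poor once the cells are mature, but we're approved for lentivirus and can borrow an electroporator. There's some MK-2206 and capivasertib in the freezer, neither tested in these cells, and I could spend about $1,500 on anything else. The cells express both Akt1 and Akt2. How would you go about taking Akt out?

I'd use both inhibitors you already have. Each covers Akt1 and Akt2, they bind differently, and acute treatment leaves differentiation intact, so agreement between them should make a convincing case.

1. Use one vial to find a submaximal isoproterenol dose, often 1 to 10 nM, because strong stimulation can mask insulin's effect.
2. In the same batch, titrate MK-2206 and capivasertib at 0.01, 0.03, 0.1, 0.3, 1, 3 and 10 µM. Withdraw insulin overnight and pretreat for 60 minutes. Choose the lowest doses that block insulin's suppression of glycerol release, confirming reduced phospho-PRAS40 after 15 minutes of insulin. Substrate phosphorylation can persist after an Akt response is lost, so demanding a blank band risks overdosing. This may not hold for lipolysis, so compare both curves. Capivasertib can raise phospho-Akt despite working, so don't judge it by that.
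3. Use three vials for independent experiments, ideally from different donors. Measure glycerol over two hours in 2% fatty acid-free BSA, comparing basal, isoproterenol, and isoproterenol plus 0.01 to 10 nM insulin, each with matched DMSO or inhibitor. Blot parallel wells for phospho-PRAS40 and phospho-HSL.
4. Calculate suppression against each inhibitor's own isoproterenol control, since the drugs may shift lipolysis themselves.

That leaves two vials spare. If the reviewer explicitly requires genetics, test whether lentiviral Akt2-W80A, which resists MK-2206 up to about 1 µM, restores suppression at your chosen dose. Alternatively, spend the money on AKT1 and AKT2 siRNAs plus a nontargeting control, electroporate late in differentiation, and confirm knockdown when you assay 72 to 96 hours later. Avoid constitutive knockdown in precursors, because losing Akt impairs adipogenesis.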